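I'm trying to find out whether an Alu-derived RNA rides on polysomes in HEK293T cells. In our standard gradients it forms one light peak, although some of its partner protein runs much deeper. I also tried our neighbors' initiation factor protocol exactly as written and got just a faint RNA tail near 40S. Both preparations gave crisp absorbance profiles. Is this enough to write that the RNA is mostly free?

Not yet, because both preparations could lose a fragile complex. Initiation factor protocols generally cross-link lightly, if at all, and your RNA may need around 2% formaldehyde.

1. Expose cycloheximide-treated dishes to 0, 0.5, 1, 2 or 3% methanol-free formaldehyde in serum-free medium for 10 minutes at room temperature. Add glycine to 100 mM and wash cold.
2. Lyse with detergent and sonicate on ice, starting with five 10-second pulses at 30% output. This opens the hardened cells and leaves polysomes detectable.
3. Clear, filter and fractionate, then release RNA with proteinase K and heat.
4. Plot the RNA signal from 40S downward as a percentage of its total. Take the dose where the curve flattens, or the last with efficient lysis. The optimum is not established across cell lines.
5. Accept the loss of crispness and locate peaks by their rRNAs.
6. Check that the partner accompanies the RNA and eIF3 still peaks at 40S. Then compare unfixed aptamer-tagged and aptamer-only pulldowns for ribosomal proteins.

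Describe any shift as comigration, since strong fixation can also trap neighbors.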